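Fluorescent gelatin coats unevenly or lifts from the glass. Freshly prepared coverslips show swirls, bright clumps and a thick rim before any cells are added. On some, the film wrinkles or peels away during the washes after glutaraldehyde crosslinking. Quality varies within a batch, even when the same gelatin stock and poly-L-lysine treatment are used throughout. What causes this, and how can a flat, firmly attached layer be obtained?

The likeliest cause is gelatin cooling or drying while you spread it. Partial gelling produces swirls and clumps, while excess liquid leaves a thick rim that crosslinks into a skin and peels. If the last coverslips in each batch are worst, suspect cooling.

Dissolve 0.2% gelatin in PBS with 2% sucrose completely, keep it at 37°C, and spin the warm solution for five minutes at about 12,000 g to remove aggregates. Coat only a few coverslips at a time.

Dirty glass is the next suspect, especially if water beads on it. Wash in 20% nitric acid for 30 minutes, rinse extensively in water, then ethanol, and dry.

For firmer attachment, put the glutaraldehyde step before the gelatin, so the film bonds to an activated surface. Apply 50 µg/ml poly-L-lysine for 20 minutes, rinse, add 0.5% glutaraldehyde for 15 minutes and wash three times. Invert each 18 mm coverslip onto 80 µl of warm gelatin on Parafilm for ten minutes in a dark, humid box. Float it free with PBS, since pulling tears the film. Quench with fresh 5 mg/ml sodium borohydride for three minutes, keeping bubbles from collecting, and wash gently down the well wall.

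Inspect a few before seeding. If peeling persists, switch to aminosilane-treated glass, activated with glutaraldehyde in the same way.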